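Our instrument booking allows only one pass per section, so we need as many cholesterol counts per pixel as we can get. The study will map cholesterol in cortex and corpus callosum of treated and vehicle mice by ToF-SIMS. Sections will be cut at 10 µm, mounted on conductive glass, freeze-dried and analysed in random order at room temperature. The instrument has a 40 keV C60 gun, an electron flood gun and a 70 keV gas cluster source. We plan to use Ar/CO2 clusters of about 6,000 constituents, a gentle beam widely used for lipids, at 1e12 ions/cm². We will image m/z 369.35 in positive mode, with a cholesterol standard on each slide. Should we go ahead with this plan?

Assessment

Counts at m/z 369.35 come from cholesterol that has been sputtered and has become charged, effectively by gaining a proton and losing water. Identity worries me little, since this is its characteristic ion and each slide carries a standard. Charging should also be manageable with thin sections, conductive glass and the flood gun.

Is enough material being removed? The dose equals one impact per 100 square nanometres, comparable to a cluster crater's area, so much of the surface gets sampled. Sharing 70 keV among 6,000 constituents gives about 12 eV each, gentler than C60. However, the great majority of sputtered molecules leave uncharged and are never counted. Cholesterol has no strongly basic group, and Ar/CO2 brings no protons, so gentle removal alone does not maximize its signal.

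Water clusters address that limit by promoting protonation at the impact site. They work best near 3 eV per molecule, which means roughly 23,000 molecules at 70 keV, and can raise yields of protonation-derived ions by around an order of magnitude. Sources of this class can often run on water, although I cannot tell whether this one is fitted for it. With a single pass, counts forgone through poor ionization cannot be recovered.

The counts must also represent the tissue. Cholesterol can migrate to the surface of dried brain sections under vacuum at room temperature, especially in white matter. That may increase signal, but it can distort regional contrast, and random order only balances the exposure between treatment groups.

I would change the beam to water clusters of about 23,000 molecules at 70 keV. I am fairly confident that Ar/CO2 risks sacrificing substantial signal, though less sure of the gain for cholesterol in these sections. Before committing study sections, confirm water operation and compare yields on spare tissue, retaining Ar/CO2 only if water is unavailable or no better. Also keep each section's time in vacuum at room temperature short and equal.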